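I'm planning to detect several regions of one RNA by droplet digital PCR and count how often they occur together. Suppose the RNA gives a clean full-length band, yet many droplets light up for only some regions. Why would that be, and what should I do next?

Either workflow can make whole RNA look broken. Hexamer- or oligo(dT)-primed cDNA loses long-range linkage, and one-step reactions can miss regions in four-target assays. Incomplete copying or poorly supported competing PCRs might explain the latter, but neither is established.

For two regions on synthetic RNA, choose one-step with Poisson correction. For overlapping cellular transcripts up to about 3 kb, partition SuperScript IV cDNA made from one gene-specific 3′ primer. Experience varies between labs, so test a nearly intact standard and adopt the workflow that matches its electrophoresis.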